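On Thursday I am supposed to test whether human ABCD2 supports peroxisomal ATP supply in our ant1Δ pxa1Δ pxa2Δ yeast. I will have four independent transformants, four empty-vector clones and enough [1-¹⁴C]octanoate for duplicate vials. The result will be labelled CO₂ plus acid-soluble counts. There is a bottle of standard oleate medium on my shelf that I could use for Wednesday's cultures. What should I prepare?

I need to make ethanol medium and leave that bottle alone. ABCD2 raises octanoate oxidation in this strain after growth on ethanol, but oleate growth hides the gain and would have me calling it inactive. I will combine 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and our supplements, adding no oleate or Tween 80. On Wednesday all eight clones go into it overnight at 28°C, and on Thursday I will compare the ABCD2 totals with those of the ethanol-grown vector clones.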